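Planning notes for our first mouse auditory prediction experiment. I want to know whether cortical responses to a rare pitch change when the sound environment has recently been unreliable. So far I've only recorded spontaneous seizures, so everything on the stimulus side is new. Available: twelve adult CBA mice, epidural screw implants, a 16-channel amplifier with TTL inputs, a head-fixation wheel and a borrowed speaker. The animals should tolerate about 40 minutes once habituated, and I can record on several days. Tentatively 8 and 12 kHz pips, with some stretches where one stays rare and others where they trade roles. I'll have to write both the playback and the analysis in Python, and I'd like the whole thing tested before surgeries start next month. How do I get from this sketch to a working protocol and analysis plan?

I'll build each block as a stable or unreliable history followed by an identical test sequence, so only the recent past differs. Starting settings are 50 ms pips with 5 ms ramps, 70 dB SPL, 400 ms between onsets and 10% deviants, with at least two standards between them. Each history gets 400 tones, with roles fixed or swapping about every 50, and the last 30 matched across conditions. The 200 test tones follow seamlessly.

Eight blocks with 30 second gaps take about 36 minutes and give 80 test deviants per context. Four sessions gives 320, with block order and rare pitch counterbalanced. A separate session with ten equiprobable pitches will help distinguish deviance detection from adaptation.

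In week one, I'll generate whole blocks in NumPy at 96 kHz, save the trial tables and play them through sounddevice, with a second audio channel driving the TTL input through a comparator. Week two is for calibrating both pitches at ear position with a measurement microphone, since the borrowed speaker may be uneven. I'll also measure trigger delay and record from electrodes in saline to catch electrical pickup.

Week three goes to MNE-Python: 2 kHz recordings, a 1 to 100 Hz filter, and epochs from -50 to 350 ms. I'll compare each pitch as deviant with itself as standard, provisionally at 20 to 60 and 60 to 200 ms, keeping all clean test trials except post-deviant standards. The primary test is that difference between contexts, paired across mice. Adding simulated responses to seizure-free stretches of my old recordings will test the code and give a rough power estimate.

I'll implant two mice first, with screws over both auditory cortices and a cerebellar reference, allowing a week's recovery and five days' habituation. Wheel speed needs logging because running suppresses auditory responses. Once both show clear onset responses and larger responses to rare pips, I'll fix the windows and implant the other ten.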